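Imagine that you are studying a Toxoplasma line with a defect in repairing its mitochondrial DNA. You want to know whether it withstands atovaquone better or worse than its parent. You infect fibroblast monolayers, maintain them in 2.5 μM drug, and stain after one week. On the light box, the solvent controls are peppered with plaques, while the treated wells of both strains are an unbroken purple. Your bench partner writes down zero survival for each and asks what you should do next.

Run it again, keep the drug on, and give the treated plates about twelve days. A plaque appears only after enough rounds of replication have destroyed a visible patch of cells. A repair mutant can survive atovaquone and still be far from that point after a week, so your purple wells could hold either dead parasites or slow ones. You may be tempted to shorten the exposure, but then you would be measuring recovery after washout.

Start with about 500 tachyzoites per well on confluent fibroblasts. Give them four to five hours to invade, aspirate the medium and free parasites, and add drug or matched solvent. If you can, cover several concentrations from 1.5 to 3 μM.

Leave the scoring plates alone, and examine spares at high magnification on days five and seven. Do you see groups of healthy vacuoles with no clearing around them? Those are survivors that need longer.

Fix one treated set on day five, because plentiful plaques that early suggest resistance, whereas plaques that only emerge later suggest tolerance. Fix the solvent controls, on separate plates, at five to seven days, before their plaques run together. Fix the main treated plates for every strain together around day twelve. Use methanol and crystal violet, and count under a stereomicroscope, small plaques included. Divide each strain's treated count by its solvent count, multiply by 100, and report both fixation times.

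Could you merely have picked out rare mutants? Retest survivors from an unfixed well. High survival with the same delay argues for tolerance across the population. Include a complemented line, accepting that rescue may be partial, and follow an unrelated drug such as pyrimethamine for equally long.

Finally, this schedule comes from a single mutant lineage, so let your spare plates refine it. Late plaques also cannot tell you whether parasites divided slowly throughout or paused and resumed as the drug decayed.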